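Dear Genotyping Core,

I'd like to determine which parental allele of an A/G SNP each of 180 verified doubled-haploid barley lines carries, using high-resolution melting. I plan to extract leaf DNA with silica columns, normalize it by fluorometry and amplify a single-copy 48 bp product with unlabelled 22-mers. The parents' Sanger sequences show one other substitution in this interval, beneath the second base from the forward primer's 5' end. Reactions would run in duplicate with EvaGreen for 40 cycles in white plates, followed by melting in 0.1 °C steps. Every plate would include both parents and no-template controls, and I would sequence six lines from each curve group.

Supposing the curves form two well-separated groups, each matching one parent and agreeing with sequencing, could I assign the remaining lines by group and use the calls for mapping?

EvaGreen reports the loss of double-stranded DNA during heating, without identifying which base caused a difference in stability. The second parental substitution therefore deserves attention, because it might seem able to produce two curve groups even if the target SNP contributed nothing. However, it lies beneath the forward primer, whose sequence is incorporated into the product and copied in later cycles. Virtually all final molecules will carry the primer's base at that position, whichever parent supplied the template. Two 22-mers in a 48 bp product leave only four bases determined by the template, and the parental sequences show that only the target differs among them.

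The remaining question is whether unequal priming could alter a call. A mismatch can weaken initial annealing even at the 5' end, letting the matched allele dominate and disguise a heterozygote. Verified doubled haploids contain no competing allele, so any delay leaves the product's identity unchanged.

Moving the primer would cost new oligonucleotides and another round of validation to protect a genotype absent from this population. Sequencing every line would add 168 samples to the twelve planned. Neither is likely to change the assignments, because the parental controls and sequenced lines would already show that both alleles amplify and separate.

The work should go ahead as planned. Given the stated outcome, the remaining lines can be assigned by group and used for mapping.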